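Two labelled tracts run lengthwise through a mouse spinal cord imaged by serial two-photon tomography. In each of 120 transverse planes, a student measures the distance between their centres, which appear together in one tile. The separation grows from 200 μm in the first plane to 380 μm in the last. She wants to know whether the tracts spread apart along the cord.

**1. When can sideways movement through such a stack mislead?**

It misleads when positions are compared across cuts, because accumulated plane offsets imitate tilt. Embedded spherical beads are then used to determine those offsets.

**2. Does that affect her distances?**

It does not. Both centres come from the same image, so their shared offset cancels: (x₂ + d) − (x₁ + d) = x₂ − x₁.

**3. How should she proceed?**

She should plot separation against depth as usual and report that the tracts spread apart by 180 μm in this specimen.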